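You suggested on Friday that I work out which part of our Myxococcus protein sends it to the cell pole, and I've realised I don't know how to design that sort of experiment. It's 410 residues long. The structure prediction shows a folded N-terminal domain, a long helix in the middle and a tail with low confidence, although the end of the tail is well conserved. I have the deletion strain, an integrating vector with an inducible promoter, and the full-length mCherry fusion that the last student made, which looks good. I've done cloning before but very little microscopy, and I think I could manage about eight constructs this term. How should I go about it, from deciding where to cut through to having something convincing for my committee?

Cut between the predicted parts and test each for being necessary and sufficient for polar localization.

1. Choose boundaries in poorly conserved linkers, using the prediction and a homologue alignment. Leave a few spare residues and keep the helix intact.
2. Make seven constructs: full length, domain, helix, tail, domain plus helix, helix plus tail, and full length lacking the conserved tip. Save the eighth for a follow-up, such as domain plus tail or a point mutant.
3. Tag them with monomeric superfolder GFP (check for lysine or arginine at 206). mCherry appears to self-associate weakly, so it could replace a dimerizing helix and make the tail look sufficient, even with clean tag-only and mutant controls.
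4. Keep the existing linker and tag position, integrate into the deletion strain so native protein cannot recruit fragments, and verify two clones each.
5. Learn microscopy on the mCherry fusion while cloning. Put exponentially growing cells on 1% agarose pads in TPM buffer, take phase and fluorescence images at 100x, and find the lowest useful induction. Include untagged cells and, ideally, borrowed tag-only strains.
6. Blot every strain for its tag, since cleavage also gives diffuse signal.
7. Measure the polar fraction of fluorescence with MicrobeJ in about 200 cells per strain on three days, using identical settings.

Your committee will want a stable fragment that reaches the pole and a stable deletion that doesn't, with images, blots and each day's means. If only pairs work, the helix may be supplying dimerization, which you can test by substituting a leucine zipper or using a dimerizing GFP (alanine at 206). If that restores localization, report the fragment as sufficient when dimerized.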